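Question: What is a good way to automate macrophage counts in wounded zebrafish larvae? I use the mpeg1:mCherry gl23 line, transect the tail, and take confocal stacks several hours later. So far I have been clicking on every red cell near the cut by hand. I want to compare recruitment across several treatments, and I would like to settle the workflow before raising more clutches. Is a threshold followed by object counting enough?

Best answer: You need a second color first, because gl23 also labels some neutrophils, which can inflate your count by roughly a third. Cross to mpx:GFP (i114), set thresholds on single-transgenic siblings, and classify cells slice by slice. Red-only cells, including those with green inclusions, are macrophages. Green-only cells and cells evenly filled with both colors are neutrophils. Otherwise, a treatment that blocks only neutrophils can seem to affect macrophages. The size of the overlap rests on limited evidence and varies with lines and injury, so measure it in every group.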